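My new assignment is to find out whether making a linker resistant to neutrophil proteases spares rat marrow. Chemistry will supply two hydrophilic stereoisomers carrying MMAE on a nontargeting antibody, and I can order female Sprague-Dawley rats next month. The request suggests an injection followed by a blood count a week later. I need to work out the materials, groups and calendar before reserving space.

The calendar matters most. A week after one dose, I should expect reticulocytes near control with both linkers. After four weekly doses, I should expect marked marrow depletion with the sensitive one and very little with its partner. That probably reflects injury building up from cleavage by neutrophil proteases, although the design doesn't depend on that explanation. The suggested week would invite a false conclusion, so I need about a month.

First I'll make the pair comparable, with the same antibody, matched hydrophobicity and about four drugs per antibody.

Next I'll verify that cleavage differs. For this assay I need batches with eight drugs per antibody. I'll incubate them at 500 ng/µL with neutrophil elastase or proteinase 3 at 10 ng/µL for 2 hours at pH 7.5 and 37 °C, then run mass spectrometry.

Nonspecific binding must be similar too. I'll hold fluorescently labeled conjugates in plasma for 96 hours at 37 °C and compare high-molecular-weight species by size-exclusion chromatography.

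The rats will get vehicle or one conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Three per group could show a large effect, but I'll take five for margin. I'll confirm similar antibody exposure and measure unconjugated MMAE, expecting more from the sensitive linker.

I'll count neutrophils and reticulocytes before dosing on day 8, then on days 23 and 29. I'd like to say whether the injury is delayed, so I'll add day 5 to catch any early dip that rebounds.

On day 29, sternum and femur go for grading of myeloid and erythroid cellularity. Should both conjugates severely deplete the marrow, a lower dose is the first thing I'd try.

I'm reserving space for fifteen rats through day 29, and I'll judge the linkers on the final two counts and the sections.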